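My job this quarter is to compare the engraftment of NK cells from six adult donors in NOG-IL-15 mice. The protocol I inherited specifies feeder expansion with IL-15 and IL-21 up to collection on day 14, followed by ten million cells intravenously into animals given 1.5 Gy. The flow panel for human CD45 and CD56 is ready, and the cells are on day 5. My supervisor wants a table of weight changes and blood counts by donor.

A table produced in a hurry could label donors as toxic or poorly engrafting when our preparation was responsible. Cells still activated by cytokines can trigger weight loss in the first 48 hours, and its severity depends on the donor. Mice would drop out unevenly, leaving me to compare survivors.

Fortunately, I have time to give all six cultures the same rest. I will build up spare cells now, wash on day 12, and withhold every cytokine for the remaining two days. Removing IL-15 feels wrong, but engraftment should not suffer, and I have no assurance that dropping only IL-21 would suffice. At collection, I will dose by viable count and check for lower CD69 than in an unrested aliquot.

The inherited 1.5 Gy is also too hard on NOG-IL-15 mice, so I will give 0.9 Gy on day 10.

Since the evidence is slight and experience elsewhere is inconsistent, this batch becomes a pilot, with irradiation-only controls and daily weights. Any remaining cell-related loss will prompt a rest of up to four days for all donors, viability permitting.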